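E. coli equipped to turn fed propionate into methylmalonyl-CoA has plenty of that building block, but little of its rival, malonyl-CoA. An enzyme redesigned to prefer the rival may therefore keep making the old product. It looks like a failed design until the scarce material is supplied.

Erwinia bacteria mixed into yeast paste drive fly larvae away when the paste sits on nutrient agar. On plain agar the larvae remain, probably because the bacteria lack the nourishment to produce repellents. In both settings, food has visibly been provided, so nobody asks whether it meets the needs of the task.

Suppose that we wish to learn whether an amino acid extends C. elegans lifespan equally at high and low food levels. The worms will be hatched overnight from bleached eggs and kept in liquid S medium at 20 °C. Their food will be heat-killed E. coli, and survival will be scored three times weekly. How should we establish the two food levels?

The design calls for less of an already altered food, and whichever requirement fails first will govern the outcome. The larva occupies the position of the enzyme or the bacterium, and its product is an adult body. Heating probably destroys something needed to build it. The low-food group could therefore yield few adults, and any response to the amino acid would describe an unrepresentative minority.

The remedies do not carry over. The missing nutrient is unknown, peptone enrichment can shorten life, and live bacteria may consume the amino acid.

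Instead, allow for a very narrow margin. On the little evidence available, heat-killed food can cause dauer arrest when diluted just twofold, compared with 30- to 40-fold for live food. Fix the heating time, temperature, storage and worm density. Raise all larvae on a ration proven to support development, confirm adulthood, then wash them and assign the two levels. Begin restriction in larvae only after a pilot with the same batch shows that nearly all mature.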